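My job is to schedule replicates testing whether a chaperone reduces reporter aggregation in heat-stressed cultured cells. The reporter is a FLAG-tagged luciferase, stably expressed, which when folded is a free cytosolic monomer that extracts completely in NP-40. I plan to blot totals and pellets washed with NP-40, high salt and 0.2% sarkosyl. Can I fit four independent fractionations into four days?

I will be reading a whole pellet band as aggregate, and totals deceive when something else contributes to them. With an actin binder such as TRIOBP-1, gentle washes probably retain the functional protein, so the band can fall even as aggregates become commoner. That calls for a long, harsh preparation shown to remove actin and retain aggregates.

But it requires a normal form that sediments, and my folded reporter goes entirely into the supernatant. There is no working pool in the pellet to hide a change, and harsher washing could cost me real aggregates.

I will keep the mild protocol and fractionate one independent set of cultures daily, with heated and unheated cells, with and without chaperone. Then I will compare pellet-to-total ratios, paired by day.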